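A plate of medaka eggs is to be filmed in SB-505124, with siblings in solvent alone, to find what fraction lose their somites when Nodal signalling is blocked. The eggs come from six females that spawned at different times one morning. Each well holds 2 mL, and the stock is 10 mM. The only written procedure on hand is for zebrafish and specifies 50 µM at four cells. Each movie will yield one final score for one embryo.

An embryo can be scored as Nodal-deficient only if it stays intact and its signalling is blocked in time. For starting stage s and concentration c, the useful yield is therefore

Y(s, c) = S(s, c) × P(s, c),

where S is the fraction remaining intact and P is the fraction of intact embryos with the defects.

P falls if treatment waits until gastrulation, because Nodal has already acted. In zebrafish, S stays high with a 4-cell start, so early dosing costs nothing. Medaka, however, are reported to disintegrate when treated before the blastula stage. When S collapses, even a perfect block yields little to score. The two limits together place s at the blastula stage, and varying c during cleavage alone could miss that window entirely. Within it, 7.5 µM suffices despite the chorion.

The procedure follows from this.

1. Part the eggs with forceps, retaining the chorions. Grow them undosed in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
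2. Select stages 10–11 by appearance, about 6–8 hours after fertilization, holding back younger eggs. One clock time will not suit six clutches.
3. Add 2,000 µL × 7.5 µM ÷ 10,000 µM = 1.5 µL of stock per well, or solvent for controls, and keep the exposure continuous.
4. Record at 5-minute intervals at 28 °C from about 8 to 45 hours after fertilization. Yolk, oil droplets and filaments mask defects until late segmentation.
5. Estimate S and P separately, looking for somite loss, severe central nervous system defects and frequent cyclopia.

Low S with healthy controls points first to staging. High S with low P calls for changing c while holding s fixed.

The shape of S has not been mapped, its cause is unknown, and support comes from a single strain and laboratory. A small grid of stages and concentrations will show whether these values suit another stock.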